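RNA interference is meant to reveal what one gene does by silencing it. In fly neurons, however, even a hairpin RNA with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Compare against flies expressing no hairpin, and your gene takes the blame.

Or take a transporter in negatively charged vesicles at low salt. Remove calcium and uptake stops, so it seems calcium-regulated. But magnesium restores uptake, probably because the membranes simply need divalent ions. In both cases, the control takes away a whole class of material when the question concerns one member.

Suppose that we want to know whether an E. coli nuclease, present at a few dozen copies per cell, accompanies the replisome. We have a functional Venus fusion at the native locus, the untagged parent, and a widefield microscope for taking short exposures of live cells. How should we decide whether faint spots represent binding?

The parent is our fly without a hairpin, and our buffer without divalent ions. It accounts for autofluorescence, but lets anything a fluorescent protein does masquerade as nuclease binding. We need the counterpart of the targetless hairpin.

Indeed, weakly expressed Venus alone can form apparently immobile spots in about 30% of cells, at plausible fork positions, while the parent scores under 1%. Nobody knows why, and laboratories get mixed results, so test your own setup.

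Delete the nuclease sequence from the fusion, preserve the transcription and translation signals, and compare brightness and growth. Require the fusion to beat this strain across independent experiments. Because our claim also concerns replication, require it to beat non-growing, stationary-phase fusion cells too. Finally, image single-copy HolA and multicopy DnaX. If only DnaX rises above background, a negative result means that we detected no binding at a limit of roughly three copies per fork.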